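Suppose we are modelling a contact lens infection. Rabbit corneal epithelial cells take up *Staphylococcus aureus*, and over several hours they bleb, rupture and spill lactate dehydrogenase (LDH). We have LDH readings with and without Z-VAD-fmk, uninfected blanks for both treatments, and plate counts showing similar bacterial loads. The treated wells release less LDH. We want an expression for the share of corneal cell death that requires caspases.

Blank-subtracted LDH tracks ruptured cells, so protection is P = 1 − (drug LDH / vehicle LDH). Equating P with the caspase share assumes that only caspases are blocked. But Z-VAD-fmk also inhibits purified staphopain A, a staphylococcal protease promoting apoptosis-like death. P therefore combines possible host and bacterial effects in unknown proportions. Counts cannot separate them, since early growth does not need staphopain A. It follows that each target needs removing separately. Measure P with a staphopain A mutant, once it causes lysis, to detect other targets. Then knock out caspases to test their necessity.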